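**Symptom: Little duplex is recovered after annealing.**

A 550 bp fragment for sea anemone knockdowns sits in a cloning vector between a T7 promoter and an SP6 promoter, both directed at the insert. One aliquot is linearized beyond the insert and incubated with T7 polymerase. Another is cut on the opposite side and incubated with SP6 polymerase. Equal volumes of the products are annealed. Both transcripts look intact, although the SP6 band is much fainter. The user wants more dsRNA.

Each tube contains only one kind of polymerase, and each enzyme recognizes only its own promoter. Transcription therefore runs in a single direction on every template, even though the promoters face each other on the map.

Facing promoters become a problem when both are active on the same DNA in vitro, as with two T7 promoters in a one-tube synthesis. Opposing polymerases then probably interfere, and outward-facing promoters with separate target copies give severalfold more duplex. That interference cannot occur here, so keep the vector and treat this as an ordinary strand imbalance.

The scarcer strand limits how much duplex can form. Remove the DNA with DNase, purify each transcript, and measure the two separately. Check the SP6 template's concentration and cleanliness, and test the enzyme on its control template. Replace any failing component, or simply enlarge the SP6 reaction. Then combine equal molar amounts instead of equal volumes, heat the mixture, and cool it slowly. Confirm the duplex on a native gel, and remove leftover single strands before measuring the final yield.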